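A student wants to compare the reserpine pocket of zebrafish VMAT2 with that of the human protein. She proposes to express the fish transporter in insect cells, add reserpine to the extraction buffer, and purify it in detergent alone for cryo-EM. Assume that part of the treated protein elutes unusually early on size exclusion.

**Does early elution demonstrate binding or oligomerization?**

It demonstrates neither. With truncated human VMAT2 from Pichia, extraction-only reserpine shifts some transporter into a host oxidase complex that purifies empty.

**What should she add to her protocol?**

She should start by giving the purified protein 100 µM reserpine for 2 hours on ice, which loads the human construct without a proton gradient.

**Will her protein behave likewise?**

That is unproven, and even the human results vary between labs. She should measure specifically bound radiolabel per transporter before and after treatment, retaining the step unless the site is already full.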